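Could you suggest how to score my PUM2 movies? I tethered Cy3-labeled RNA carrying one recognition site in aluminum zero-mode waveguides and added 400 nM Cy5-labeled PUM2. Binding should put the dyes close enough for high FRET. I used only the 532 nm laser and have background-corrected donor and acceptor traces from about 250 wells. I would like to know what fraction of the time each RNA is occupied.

Most people would threshold FRET efficiency, but here that overestimates occupancy. Labeled protein sticks to waveguides and raises the acceptor signal, even with only the green laser on. Only real binding also lowers the donor, so require that drop.

For each RNA, take the median of the upper donor plateau as D0. Discard donor blinks and bleaching, then calculate A × (D − D0)² from each frame's acceptor and donor intensities. Give every trace its own threshold, between the near-zero baseline and clear events, and count frames above it as bound. Error rates are unmeasured, so confirm that nonbinding RNA with 400 nM PUM2 gives essentially no events.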